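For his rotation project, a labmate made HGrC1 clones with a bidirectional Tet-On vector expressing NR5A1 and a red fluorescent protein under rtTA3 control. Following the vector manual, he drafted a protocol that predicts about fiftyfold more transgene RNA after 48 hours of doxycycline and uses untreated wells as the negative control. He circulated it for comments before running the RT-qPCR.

Look up how HGrC1 was immortalized before assigning any fold change. It was made with a Tet-Off system and still produces tTA, which occupies the vector's operators until doxycycline replaces it with rtTA3. The proposed negative wells should therefore already contain abundant transgene RNA, and fiftyfold could be an overestimate of more than an order of magnitude.

Expression without the drug is known in this line, while a nearly flat response is only predicted. He should measure both conditions at 0, 24 and 48 hours, checking whether untreated cells are already red. With ΔCt defined as transgene Ct minus reference Ct, induction equals 2^(untreated ΔCt − treated ΔCt). Baseline ΔCt belongs beside every ratio.

Parental cells need two checks. A Tet-responsive reporter without rtTA should give strong signal that doxycycline suppresses, and growth counts will show whether the drug alone alters proliferation.

If tTA is confirmed, he can treat the vector as constitutive and compare several clones with identically selected controls expressing only the red protein.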